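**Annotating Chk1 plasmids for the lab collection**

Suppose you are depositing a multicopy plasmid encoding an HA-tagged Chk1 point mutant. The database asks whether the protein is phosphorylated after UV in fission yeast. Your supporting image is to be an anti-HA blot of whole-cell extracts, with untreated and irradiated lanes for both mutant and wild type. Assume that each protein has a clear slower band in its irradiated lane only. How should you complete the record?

1. **Look at the mutant's own lanes first.** Extra work is needed when a mutant retains S345 but fails to shift, since multicopy Chk1 mutants can be phosphorylated without a visible shift. Those require immunoprecipitation and blots for phospho-S345 and HA. Your mutant shifts clearly, so the direct blot is sufficient.

2. **Confirm the lane labels and loading.** The comparison with untreated cells is what establishes that damage induced the band.

3. **Accept the shift as positive.** The weakness of this assay is that it can overlook phosphorylation. Whatever conceals a shifted band in other mutants cannot create one in yours.

4. **Save the extract and antibody.** A 10 mg immunoprecipitation would be an expensive way to answer a question you have already settled.

5. **Describe the evidence you have.** Mobility does not map individual sites, so enter "phosphorylated after UV, by mobility shift." Attach the image with all four lanes so that later users can see the controls, and deposit the plasmid.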